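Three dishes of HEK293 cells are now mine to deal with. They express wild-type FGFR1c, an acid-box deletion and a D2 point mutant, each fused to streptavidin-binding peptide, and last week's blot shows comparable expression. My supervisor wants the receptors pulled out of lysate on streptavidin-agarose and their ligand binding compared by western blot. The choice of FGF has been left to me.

FGF1 tempts me, being the universal ligand and less basic than FGF2. But it can attach tightly to these beads unaided, so a dead mutant might look functional. That makes FGF2 my first choice.

I need four 5 µg aliquots, the fourth for an equal volume of receptor-free resin. After an hour at 4°C, everything gets washed in lysis buffer with 0.3% Nonidet P-40 and afterward in PBS. The resin problem is only thinly documented, so I'll read that fourth lane first. If it's far below wild type, I'll subtract it and normalize to FGFR1.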